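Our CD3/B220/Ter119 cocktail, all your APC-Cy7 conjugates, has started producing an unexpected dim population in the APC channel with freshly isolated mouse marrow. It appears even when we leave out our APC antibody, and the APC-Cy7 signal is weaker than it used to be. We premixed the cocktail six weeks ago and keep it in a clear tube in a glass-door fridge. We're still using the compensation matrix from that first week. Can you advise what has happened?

The APC-Cy7 has most likely degraded through light exposure and six weeks of storage as a premix. As the Cy7 breaks down, the tandem loses its own signal and emits more like plain APC. Your lineage-positive cells therefore appear dimly APC-positive, even without an APC antibody, and the old matrix cannot correct for it.

To confirm this, stain the same marrow with the old cocktail and a fresh mix from the stock vials, leaving out APC.

- If only the old cocktail produces the population, discard it. Recompensating is unreliable because the three conjugates may have degraded unequally.
- If both do, test each stock separately on compensation beads and replace any with excessive APC signal. Send us the lot numbers and plots if those vials were stored correctly and are in date.
- If the stocks look fine, run instrument QC and recalculate compensation.

For future runs, mix the cocktail on the day and keep stocks in the dark at 2 to 8 °C, never frozen. Stain cold, acquire promptly, and make fresh compensation controls with the same antibody lots. If you need a premix that keeps longer, a non-tandem dye is a better choice.

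Please also review recent experiments, since APC-dim events may be false positives and weakly stained lineage cells may have entered your lineage-negative gate.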